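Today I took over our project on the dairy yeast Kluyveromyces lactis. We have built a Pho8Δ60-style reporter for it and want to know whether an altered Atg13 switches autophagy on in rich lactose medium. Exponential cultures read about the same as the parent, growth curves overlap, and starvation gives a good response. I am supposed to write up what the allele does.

Fast growth could be diluting activated reporter toward background, even with overlapping growth curves. Starved controls escape that dilution, so I need to arrest fed cells before writing "inactive." In Saccharomyces, that means 200 mM hydroxyurea for 4–8 hours. Support comes from just one allele there, so I will first find a dose that stops division in our species while leaving TORC1 active. Then I will compare protein-normalized activity at zero, four and eight hours. A rise confined to the mutant supports induction, whereas a rising parent signals drug stress.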